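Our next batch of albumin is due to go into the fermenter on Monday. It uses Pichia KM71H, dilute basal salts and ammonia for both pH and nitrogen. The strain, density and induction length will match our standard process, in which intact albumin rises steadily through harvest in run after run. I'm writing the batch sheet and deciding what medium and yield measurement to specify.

A harvest sample shows only the protein that has survived until then. That matters with AMA1 in ammonia-fed Pichia, where the product can appear and then be completely degraded, and where such a loss would make me try ammonium chloride. Here, though, intact albumin reliably accumulates right to the end, and I am changing nothing about the process. Whatever causes the AMA1 loss, there is no such loss here for a supplement to prevent. I'll specify ammonia alone and measure the yield at harvest as usual.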